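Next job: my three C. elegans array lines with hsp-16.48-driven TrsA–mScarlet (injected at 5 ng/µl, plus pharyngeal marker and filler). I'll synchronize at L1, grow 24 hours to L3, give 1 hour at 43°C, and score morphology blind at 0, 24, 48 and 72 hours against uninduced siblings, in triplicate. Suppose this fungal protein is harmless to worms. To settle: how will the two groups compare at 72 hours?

I first need to ask where an hour at 43°C comes from. It suits mammalian cells, which normally live at 37°C and tolerate a rise of six degrees. My worms live at about 20°C, and their heat-shock promoters are usually induced at 33 to 35°C. Even 37°C kills them over a few hours, so 43°C is far beyond what an L3 larva can withstand for an hour.

Could slow warming save them? An agar plate in an air incubator lags, and a thick stack might never reach the set temperature. But a single plate should spend much of the hour at damaging temperatures, and one in a water bath would get there within minutes. Any survival would depend on accidental underheating.

My uninduced siblings never experience that heat, so the comparison cannot separate heat injury from TrsA toxicity. All three lines would agree, making the false result look convincing. Leaky expression hardly matters by comparison if the protein is harmless.

At 72 hours, I therefore expect the heated worms to be all or nearly all dead, with any survivors arrested or deformed and probably little mScarlet made. The uninduced siblings will be normal adults with progeny. I should instead induce at about 33 to 34°C for an hour, confirm red fluorescence a few hours later, and heat array-negative siblings and an mScarlet-only line alongside. Under those conditions, a harmless TrsA should leave the worms looking like the heated controls.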